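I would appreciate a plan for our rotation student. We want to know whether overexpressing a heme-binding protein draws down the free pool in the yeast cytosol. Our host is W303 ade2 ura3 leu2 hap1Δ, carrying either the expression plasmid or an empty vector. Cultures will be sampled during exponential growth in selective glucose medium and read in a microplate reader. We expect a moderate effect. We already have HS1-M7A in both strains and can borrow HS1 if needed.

The natural first move is to use the M7A strains you already have, and here that is correct. Ordinary W303 would give me pause, since its functional Hap1 keeps free heme low enough to leave M7A nearly empty. Your host, however, carries hap1Δ. The baseline follows the HAP1 genotype, so you can expect roughly 25-60% occupancy, as in the Hap1-defective S288C strains. HS1 would be at about 95% or more and might barely respond to a moderate loss.

Have the student proceed as follows.

1. Record the deletion with the strain details, and keep this host for both the expression plasmid and the empty vector. That also keeps any later kinetic comparison fair, since loss of Hap1 slows the arrival of new heme.
2. Prepare two calibration samples from each strain. One is depleted of heme, and the other is permeabilized and saturated with hemin. Their eGFP/mKATE2 ratios are R_empty and R_full, respectively.
3. Turn every experimental ratio R into occupancy using (R − R_empty)/(R_full − R_empty).
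4. Take a routine baseline in the empty-vector strain, reading the borrowed HS1 alongside it once. The ranges I quoted are approximate, so see that M7A sits well above empty compared with the spread between cultures in your medium. An unusually high value would prompt a look at peroxide and catalase activity.
5. Grow several independent transformants of each strain side by side, sample them at similar densities, and compare their M7A occupancies.
6. Save cells for a total heme assay. An abundant binding protein could lower free heme while the total holds steady or rises, so neither measurement substitutes for the other.

State the result as a change in occupancy, because a molar value depends on the affinity and heme oxidation state you assume. If M7A occupancy is reproducibly lower with overexpression, you can conclude that the free pool has shrunk.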